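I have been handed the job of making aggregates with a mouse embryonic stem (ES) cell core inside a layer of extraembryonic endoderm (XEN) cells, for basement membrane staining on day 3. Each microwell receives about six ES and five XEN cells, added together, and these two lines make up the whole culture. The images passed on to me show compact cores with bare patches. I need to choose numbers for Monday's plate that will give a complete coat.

The natural first move is to add more XEN. That can backfire when trophoblast stem (TS) cells also need to attach: XEN binds ES more strongly, so about ten XEN per well can enclose the core early and exclude TS, whereas five leave room. Labs differ on this, so I would test it in any three-lineage mix. But my wells contain no TS, and an enclosed core is exactly what I want. I will try eight, ten and twelve XEN, check day 3 staining, and keep the lowest dose giving a complete monolayer.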